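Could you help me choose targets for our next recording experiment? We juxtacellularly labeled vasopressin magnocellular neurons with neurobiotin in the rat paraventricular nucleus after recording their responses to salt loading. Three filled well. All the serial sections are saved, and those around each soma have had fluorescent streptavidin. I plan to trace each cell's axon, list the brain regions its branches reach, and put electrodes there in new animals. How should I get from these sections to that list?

Your list depends most on finding every axonal origin. These cells can send two to four axon-like processes from the soma or proximal dendrites. If you follow only the one bound for the pituitary, those serving your best targets may be drawn as dendrites.

1. Complete fluorescence imaging first, including vasopressin and, on candidate axons, vesicular glutamate transporter 2 (vGluT2).
2. Streptavidin already occupies the tracer in treated sections, so give them biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex for an hour, then diaminobenzidine. Otherwise handle sections alike to keep shrinkage even.
3. At 100×, inventory everything leaving the soma and proximal dendrites, including in neighboring sections. Follow each process to its end before naming it, and continue after finding an axon.
4. Separate four non-dendritic classes. Main axons, possibly two, are beaded and arc laterally past the fornix toward the median eminence. Collaterals branch from them. Additional axon-like processes arise independently and contain vGluT2, run far at constant diameter, or branch extensively into thin beaded strings. Short, finely beaded dendritic offshoots stay unclassified, since beading alone is insufficient.
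5. Search beside the third ventricle toward the suprachiasmatic nucleus, and in the preoptic area, amygdala and lateral habenula. Screen alternate sections outward until label ends, then process those between.
6. Where label vanishes at the stria medullaris, fornix or internal capsule, search along the tract and its targets. Draw any gap and mark the connection as inferred.
7. Photograph each origin through focus, because tracer can enter a contacting neuron's process. Accept continuous tubes and reject endogenous biotin dots.
8. Tabulate origins and branch points by class, with and without ambiguous processes.

Rank continuously traced targets above inferred ones. Filling is incomplete, so your list is a minimum. The evidence for multiple axons comes from few cells without confirmed initial segments, so say "axon-like" and judge each fill individually.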